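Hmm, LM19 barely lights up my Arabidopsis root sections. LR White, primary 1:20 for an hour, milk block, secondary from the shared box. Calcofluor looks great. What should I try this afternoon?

Check that secondary first. LM19 is a rat IgM, so an anti-mouse or an IgG Fc-specific anti-rat will give little or nothing. You want anti-rat IgM or anti-rat IgG (H+L), ideally from a fresh aliquot. Good Calcofluor staining tells you the walls are there, but says little about the immunolabeling.

The next likeliest cause is methyl-esterified pectin. LM19 prefers unesterified homogalacturonan, so young root walls can be faint, with signal mostly at cell corners. Treat sections with 0.1 M sodium carbonate, about pH 11.4, for an hour at room temperature to remove the esters, then rinse well in PBS. Use coated slides with the sections well dried on, because alkali can lift them.

This afternoon, run untreated and carbonate-treated sections side by side with a verified secondary, plus a no-primary control. Block for 30 minutes in 3% milk in PBS, apply LM19 at 1:10 for 90 minutes, and wash three times for 5 minutes. Follow with secondary at 1:100 for an hour in the dark, wash again and mount in antifade. Keep the sections wet throughout. If you have JIM7 or LM20, put it on another untreated section as a positive control.

If both LM19 sections light up, the trouble was the secondary or the primary dilution. If only the carbonate section does, your staining works and the pectin is largely esterified. Keep untreated sections in the real experiment, since carbonate erases the native esterification pattern. If only the positive control works, suspect your LM19 aliquot, and if everything is dark, check that the filter set matches the fluorophore and borrow another secondary.

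Before you leave, put a spare carbonate-treated slide in LM19 at 1:5 in a humid box at 4 °C overnight. Antibodies only reach the surface of LR White, so a longer incubation is a better fallback than thicker sections.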